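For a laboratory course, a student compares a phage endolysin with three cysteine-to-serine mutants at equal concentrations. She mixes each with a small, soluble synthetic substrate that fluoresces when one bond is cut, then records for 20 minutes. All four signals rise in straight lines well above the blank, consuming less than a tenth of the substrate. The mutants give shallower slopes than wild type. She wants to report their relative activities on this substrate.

**1. When can a brief assay make a working endolysin look inactive?**

This happens when the readout is the turbidity of a cell suspension and the run ends before lysis begins. An impaired variant can show little change for over an hour and then lyse rapidly, possibly because wall damage has to build up. Such measurements call for at least three hours of recording, with lag and maximal rate given separately.

**2. Does that concern apply to her measurements?**

It does not. Her substrate is soluble, and each cleavage produces signal directly, with no cell that must burst first. The straight lines confirm that she is already observing a steady rate for every enzyme, so 20 minutes is sufficient.

**3. How should she calculate the activities?**

She should use ordinary initial rates. She fits a line to each trace and calculates (mutant slope − blank slope)/(wild-type slope − blank slope). The shallower slopes do mean slower cleavage of this substrate under her conditions, and she can report them that way.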